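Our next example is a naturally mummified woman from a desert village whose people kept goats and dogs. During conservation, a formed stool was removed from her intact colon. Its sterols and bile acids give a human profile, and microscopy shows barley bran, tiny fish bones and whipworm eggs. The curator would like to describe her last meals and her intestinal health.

When would we doubt the producer? We would doubt it for a dropping found loose where dogs lived, because human-looking lipids can accompany abundant dog DNA, and we would then sequence before interpreting. This stool, however, was still inside her colon. No village dog could have left it there, so a host DNA test is unnecessary. We go ahead in the normal way, identifying the food remains and measuring and counting the eggs. The curator can say that she ate barley and fish and very probably carried whipworm.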